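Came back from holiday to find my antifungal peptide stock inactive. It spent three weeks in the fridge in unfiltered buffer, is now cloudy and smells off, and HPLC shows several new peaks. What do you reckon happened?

Almost certainly something grew in it and digested your peptide. Bacteria such as Pseudomonas can multiply in unfiltered buffer at fridge temperature, and an antifungal peptide won't necessarily stop them. Growth explains the cloudiness and smell, while microbial proteases explain the new peaks and lost activity. Aggregation or oxidation alone wouldn't account for all of that.

Discard the stock as biological waste, along with the buffer it came from. Filtering now would remove the cells but leave the proteases and fragments. If you want confirmation first, look at a drop under phase contrast, or streak 10 µL on nutrient agar and leave it at room temperature for two or three days.

For the replacement, I'd do the following:

- Dissolve fresh powder in sterile water at about 1 to 5 mg/mL, or in sterile 0.01% acetic acid if it is a basic peptide. Add buffer on the day of use.
- Pass buffers through a 0.22 µm filter. If you filter the peptide too, use a small, low-binding membrane and measure the concentration afterwards, since some may stick.
- Freeze single-use aliquots in sterile, low-binding tubes, ideally at minus 80 °C, and keep thawed material for only a day or two.
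- Keep spare powder frozen with desiccant, and let the vial warm before opening so it doesn't collect moisture.

Run an HPLC trace and a dose response on the new stock as a baseline. If you have no powder left and a substantial parent peak remains, you could repurify it and confirm its mass and activity, though reordering is usually less trouble.

It's also worth looking over your last few assays before the holiday. If potency was already slipping, or stray colonies were appearing on the plates, repeat those with the new stock.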